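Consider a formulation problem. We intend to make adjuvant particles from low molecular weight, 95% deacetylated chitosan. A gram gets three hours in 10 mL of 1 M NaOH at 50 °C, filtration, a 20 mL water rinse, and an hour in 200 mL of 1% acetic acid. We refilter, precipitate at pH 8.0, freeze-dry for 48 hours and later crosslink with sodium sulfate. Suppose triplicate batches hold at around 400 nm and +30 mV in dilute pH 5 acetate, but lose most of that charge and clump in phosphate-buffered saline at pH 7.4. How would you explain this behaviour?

Let's start with what keeps these particles apart: protonated amines, with a pKa of roughly 6.3 to 6.5. At pH 5 we expect about 95% to be charged, and at pH 7.4 only about 10%. With 95% deacetylation, the neutral chains also associate readily.

But have we changed only pH? PBS brings about 150 mM salt, which shrinks the screening length below a nanometre, and phosphate, which binds the remaining ammonium groups. These effects don't cancel between the two zeta readings, so we can't assign the whole drop to deprotonation. They all weaken repulsion, though.

Could alkali surviving that small rinse have spoiled the material? We started with 10 mmol of NaOH and filtered most away. Roughly 35 mmol of acetic acid comfortably covers the remainder plus about 6 mmol of amine, so that is an unlikely culprit.

We are seeing the expected behaviour of sulfate-crosslinked chitosan. At pH 7.4 it loses most of its protonation, salt and phosphate suppress the remaining repulsion, and the poorly soluble particles stick together. Comparing dilute pH 7.4 HEPES with pH 5 acetate plus 150 mM NaCl would separate the main contributions. If we need dispersion in PBS, we should consider steric stabilization or quaternized chitosan.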